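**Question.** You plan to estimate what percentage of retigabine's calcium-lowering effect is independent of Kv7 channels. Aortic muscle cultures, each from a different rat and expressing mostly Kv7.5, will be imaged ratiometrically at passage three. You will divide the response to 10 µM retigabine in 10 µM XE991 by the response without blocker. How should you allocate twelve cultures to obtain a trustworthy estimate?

**Model answer.** Pseudoreplication is the usual concern, but each culture comes from a separate animal. The weaker point is that the calculation defines a suppressed condition as zero activity. Any residue, especially an amplified one, creates a bias that replication cannot average away. Similarly, bacteria can fail to maintain a hyperactive DNA-moving enzyme even with its gene repressed, probably because slight leakage is enough to do damage.

Here the leakage is unblocked current, and retigabine amplifies it. Twelve identical experiments could give a precise but badly inflated percentage.

The first few cultures should therefore go to validating the block. XE991 at 10 µM can inhibit Kv7.5-containing channels by only about half, allowing retigabine to restore more current than was lost, whereas Kv7.4 stays largely suppressed. This is not found consistently across labs and needs local confirmation. Use perhaps four cultures for voltage clamp in vehicle, blocker, and blocker plus opener, over rising XE991 concentrations. Image the remaining eight at a concentration verified to give near-complete block. If none does, do not report the ratio as Kv7-independent.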